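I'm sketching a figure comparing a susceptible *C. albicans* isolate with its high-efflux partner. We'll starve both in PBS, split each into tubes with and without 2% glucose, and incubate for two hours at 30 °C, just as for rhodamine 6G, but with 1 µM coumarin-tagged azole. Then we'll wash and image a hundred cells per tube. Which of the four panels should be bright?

Your layout assumes that the new molecule loads wherever the old one does, leaving energy for export as the only variable. But probes can differ in what they need from a cell before they become visible. If that need goes unmet, turning pumps on and off makes no difference to the picture.

Rhodamine would light up every panel except the high-efflux strain with glucose. With the azole, expect all four to be dark, probably because none contains growing cells. Your susceptible isolate would look just as resistant as its partner.

The rhodamine recipe doesn't work for this probe, so redraw the figure around rich medium. Dilute each overnight culture 1:50 into YPAD, shake at 30 °C for two hours, add 1 µM probe, and wash in PBS two hours later. Resist waiting for a more dramatic contrast: the probe is a working drug, and beyond about two and a half hours it can sharply increase its own uptake, probably by compromising membranes. At two hours, you should see labelled susceptible cells beside dark high-efflux ones.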